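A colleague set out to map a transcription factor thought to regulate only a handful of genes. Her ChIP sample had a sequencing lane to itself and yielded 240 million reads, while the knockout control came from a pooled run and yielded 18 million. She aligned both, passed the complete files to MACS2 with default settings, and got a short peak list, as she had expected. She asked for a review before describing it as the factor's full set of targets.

The list may be too short. MACS2 scales unequal libraries, but scaling is not equivalent to sampling fewer reads. With few sites and a thirteenfold excess of ChIP reads, she could be missing about half her peaks. The evidence for this is limited to one factor and an early MACS2 version, so she should measure the loss herself.

She should draw five random subsets near the knockout's depth, before removing duplicates. Running `samtools view -b -s 1.1 chip.bam` keeps a tenth, and values 2.1 through 5.1 change the seed. Each subset is then called against the knockout at q = 0.05. If her original run has fewer peaks, it should not define the targets.

Her claim of completeness needs its own test. She should estimate fragment length L by strand cross-correlation, recall each subset with `-p 0.001 --scale-to large --nomodel --extsize L`, and keep peaks that consistently pass an irreproducible discovery rate of 0.01 across all pairs. Agreement with the default subset calls suggests that strict thresholds are not hiding sites. Confirmation still requires a biological replicate or ChIP-qPCR.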